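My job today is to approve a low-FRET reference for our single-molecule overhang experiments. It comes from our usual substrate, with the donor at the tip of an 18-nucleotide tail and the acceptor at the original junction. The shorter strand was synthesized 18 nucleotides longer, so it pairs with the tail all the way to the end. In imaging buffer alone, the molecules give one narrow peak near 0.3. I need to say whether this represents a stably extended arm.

I would distrust that reading for a flexible, protein-bound overhang. Its tip could bend toward some part of the duplex away from the junction dye, and I would need acceptors at several positions to look for it.

This tail is fully paired, though, and the helix runs through the old junction without a nick. Eighteen base pairs span about 6 nm, far below the roughly 50 nm persistence length of duplex DNA, and no protein is present to bend it. The tip has no way to swing back, so extra acceptor positions would add nothing.

I will do the normal checks. I will confirm complete annealing on a native gel, exclude molecules with inactive acceptors, apply background, leakage, and detection corrections, and look through traces for a steady level before bleaching. With a Förster radius of 5.4 nm, E = 1/[1 + (r/5.4)^6] gives about 0.3 for a separation r of 6.2 nm, which fits this geometry. If those checks pass, I will approve it as an extended reference.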